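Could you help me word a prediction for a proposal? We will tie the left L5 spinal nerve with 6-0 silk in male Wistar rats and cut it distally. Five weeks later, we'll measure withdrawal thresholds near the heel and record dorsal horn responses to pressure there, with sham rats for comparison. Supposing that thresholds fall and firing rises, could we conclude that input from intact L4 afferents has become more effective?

Your conclusion depends on a route closed at surgery still being closed five weeks later. Cutting a peripheral axon often leaves the neuron alive and able to extend again, so the wiring that you test may differ from the wiring that you left.

Here, L5 axons can emerge just proximal to the silk, pass around it and rejoin the sciatic nerve. They can conduct from that nerve by two weeks and reach the paw by three to four. Pressure on the heel could therefore excite both L4 and L5, and calling it all L4 would overstate the spared contribution. Your result would show hypersensitivity and stronger spinal responses, but it wouldn't show which population was responsible.

For the behavior, write that both spared and regenerated afferents may carry the signal, because thresholds cannot separate them. For the recordings, add a step. Expose the ventral face of the ligature under a dissecting microscope and look for new nerve, which starts out translucent and can lie beside a perfectly sound knot. Free the stump and sever it, with all regrowth, at the original injury. Record before and after, since this can also silence spontaneous L5 firing and so alter spinal excitability. Last, confirm that sciatic stimulation no longer activates L5 dorsal root filaments. Responses that survive this verified cut can be attributed to spared afferents.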